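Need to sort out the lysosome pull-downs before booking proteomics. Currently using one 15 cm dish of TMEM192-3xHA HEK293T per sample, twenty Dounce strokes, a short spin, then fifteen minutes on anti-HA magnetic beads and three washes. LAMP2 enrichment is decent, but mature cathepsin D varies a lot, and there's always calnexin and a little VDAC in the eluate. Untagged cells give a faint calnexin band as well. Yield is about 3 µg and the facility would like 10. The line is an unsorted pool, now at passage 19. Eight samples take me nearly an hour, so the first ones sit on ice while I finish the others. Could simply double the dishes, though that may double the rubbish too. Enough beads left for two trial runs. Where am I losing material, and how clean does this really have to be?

You're probably losing most at the start, through patchy tag expression and inconsistent homogenisation. Variable cathepsin D with decent LAMP2 also suggests that lysosomes leak during processing. Some calnexin and VDAC is normal, and acceptable if lysosomal markers are strongly enriched over untagged controls, which should also go for proteomics.

Before spending beads, stain the pool for HA. If fewer than roughly 80% are positive, reselect, sort or thaw an earlier passage. Check breakage with trypan blue after 10, 15, 20 and 25 strokes, and use the fewest that open most cells.

For trial one, process just two samples at a time, harvesting each pair only when you're ready. Compare five and fifteen minutes of binding, and move the beads to a fresh tube at the last wash to reduce background. Blot matched fractions of the pellet, input, unbound material and eluate. HA in the pellet means incomplete breakage, while unbound HA suggests too few beads or too little binding time. A falling ratio of cathepsin D to LAMP2 means leakage.

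Use trial two for the best conditions with two or three dishes, proportionally more beads and an untagged control. Doubling alone would only give about 6 µg. Ask the facility about a low-input preparation such as SP3 first, though, because 3 µg is often plenty.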